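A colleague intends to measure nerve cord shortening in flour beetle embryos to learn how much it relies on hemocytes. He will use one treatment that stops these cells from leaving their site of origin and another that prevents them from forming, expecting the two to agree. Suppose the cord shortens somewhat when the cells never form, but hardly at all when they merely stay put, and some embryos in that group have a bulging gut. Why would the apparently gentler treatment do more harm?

His expectation treats a cell that cannot move as a cell that does nothing. Immobilized cells can keep secreting and signaling, and their absence from one place comes with an excess in another.

The pattern is known in Drosophila embryos whose hemocytes are trapped in the head by dominant-negative Rac while new matrix assembles. Shortening there can almost stop, whereas removal only reduces it. The gut can also herniate, though that evidence is qualitative.

The reason is partly understood in flies. Collagen assembly causes some of the extra shortening defect, and trapping concentrates collagen IV in the head. The steeper head-to-tail gradient may be what does the harm. Crowding or altered signaling might also disturb the gut, which could then obstruct the cord. None of this is established in beetles, so he should check his own system in four steps.

1. He should confirm that the supposedly cell-free embryos lack hemocytes everywhere, including the site of origin.
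2. He should image about ten age-matched embryos each from control, blocked and cell-free groups, scoring cell position, shortening and tissue damage.
3. He should inspect the place where the blocked cells gather, and note whether the damage lies nearby.
4. If he wants to pursue the cause and has the tools, he can disrupt collagen assembly from the trapped cells. In flies, coexpressing dominant-negative Col4α1 G552D partly restores shortening. It is only a diagnostic, because it severely impairs shortening on its own. Any UAS-based version needs equal transgene numbers across groups, since an extra transgene could weaken the block and mimic a rescue.

He need not settle the mechanism to choose his comparison. If the block remains worse than verified removal, he should estimate dependence from the cell-free embryos, stating that the figure covers all hemocyte functions and may carry biases of its own.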